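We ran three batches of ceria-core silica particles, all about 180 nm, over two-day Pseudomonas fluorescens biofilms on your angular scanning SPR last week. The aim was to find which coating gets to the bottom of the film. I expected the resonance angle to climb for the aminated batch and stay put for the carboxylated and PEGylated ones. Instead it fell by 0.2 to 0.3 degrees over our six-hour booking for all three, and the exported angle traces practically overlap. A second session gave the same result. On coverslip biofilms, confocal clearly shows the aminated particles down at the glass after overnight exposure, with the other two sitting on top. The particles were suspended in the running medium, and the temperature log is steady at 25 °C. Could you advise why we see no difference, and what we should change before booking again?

Most likely the angle is hiding the difference, so look at the reflectivity at the bottom of the dip. The resonance senses only the first few hundred nanometres above the gold. Arriving particles raise the angle, but loosening of the film's base lowers it, so it can fall for hours whether or not they penetrate. Particles near the gold also scatter and absorb light, which can make the dip shallower while the angle is still falling.

Before rebooking, fit the minimum in each full angular scan, without rescaling, and plot the change in reflectivity since injection. A sustained rise with only the aminated batch would support penetration, though restructuring of the film can also raise it. If all three stay flat, arrival may have come after your booking ended. Image aminated particles by confocal at 2, 6, 12 and 24 hours, ideally on films grown as for SPR. This is the most direct test and tells you how long to book.

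Changed flow, nutrients or oxygen can also loosen the film, and washout of spent medium can shift the liquid's refractive index. Use gentle flow of aerated medium and let the baseline settle before dosing. If the critical angle held steady while the resonance fell, the change is at the surface. If both fell together, suspect the liquid or loss throughout the film.

Next time, rank by the size and speed of the reflectivity rise, allowing 24 to 48 hours if possible to see whether the angle follows. Use a one-day or younger film, keeping the confocal dose. Run a particle-free biofilm in parallel and subtract its traces. If its angle falls by the same amount, the particles are not causing the drop. Inject the aminated batch over a bare chip too, to confirm that your dose gives a clear rise, and check its size in the medium by DLS.

If biofilm drift still swamps the signal, rank the coatings from confocal stacks, using the fraction of particle signal in the bottom few microns.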